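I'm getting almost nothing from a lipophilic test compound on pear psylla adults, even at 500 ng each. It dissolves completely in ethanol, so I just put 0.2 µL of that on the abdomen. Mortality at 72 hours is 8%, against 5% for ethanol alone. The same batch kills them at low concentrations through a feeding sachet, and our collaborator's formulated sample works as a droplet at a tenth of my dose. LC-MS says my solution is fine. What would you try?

I'd first add 0.01% Tween-80 to the ethanol. The compound works by feeding and as a formulated droplet, so it is probably being left on the surface when the ethanol evaporates. A fully dissolved lipophilic compound can look inactive on psyllids without surfactant, which probably helps it spread over and cross the cuticular wax. The benefit in pear psylla is uncertain, so keep plain ethanol doses for comparison.

Make 1% (v/v) Tween-80 in ethanol, dilute it hundredfold in ethanol, and use that for every dilution. Run 5, 50 and 500 ng on about thirty adults per dose, with matching carrier controls and the formulation as a positive control. Use your collaborator's application site, and reduce the volume to 0.1 µL if droplets run off.

For a quick clue, look at a few ethanol-treated insects under the microscope after ten minutes. Crystals or a crust would support poor uptake.

If Tween doesn't help, try acetone, alongside acetone with about 5% methylated seed oil, which helps keep the deposit dissolved after drying. Cut the oil if control mortality exceeds 10%.

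If no carrier works, ask for the blank formulation and test it with and without your compound. Kill only with your compound gives you a usable vehicle, while kill from the blank means the formulation's other ingredients explain some of their result.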